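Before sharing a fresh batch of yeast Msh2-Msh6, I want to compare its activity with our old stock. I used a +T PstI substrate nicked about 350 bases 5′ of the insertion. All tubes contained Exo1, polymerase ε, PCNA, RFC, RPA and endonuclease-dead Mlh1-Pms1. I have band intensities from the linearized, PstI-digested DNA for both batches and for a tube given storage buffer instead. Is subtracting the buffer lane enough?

PstI can nick an unrepaired +T site on its insertion-free strand, but false product requires a second nick nearby on the other strand. Active Mlh1-Pms1 can supply one, which would call for a blank lacking only polymerase. Yours is endonuclease-dead and your starting nick is far away, so the buffer lane is enough. Because you used polymerase ε, leaving out Msh2-Msh6 won't raise that lane through strand displacement either.

Work out 100 × fragments / (fragments + full-length linear DNA), take away the buffer value, and compare the batches at equal concentrations.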